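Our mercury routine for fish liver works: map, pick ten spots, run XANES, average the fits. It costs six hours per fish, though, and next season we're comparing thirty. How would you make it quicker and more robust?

I'd switch to one bulk measurement per fish and keep mapping for a subset. Comparing thirty fish calls for each liver's average speciation, which a homogenate gives you directly. Ten chosen spots tend to overrepresent bright mercury selenide granules and miss diffuse methylmercury.

Cryogrind a few grams from several parts of each liver, pack it into identical cells about 2 mm thick, and measure it frozen at the Hg L3 edge with a beam around a millimeter across. Start with four to six ten-minute scans, moving to fresh material each time, and merge before fitting. At about an hour per fish, plus six fish mapped the old way, you'd need roughly 70 hours instead of 180. Save an intact frozen piece of every liver so you can choose those six after seeing the bulk results.

The main limit is concentration, so measure total mercury first, ideally with selenium. Conventional fluorescence XANES gets slow below a few mg/kg. For those livers, apply for a high-energy-resolution (HERFD) beamline, which handles dilute samples and separates the species better. If you only need methylmercury versus inorganic mercury, chemical analysis of all thirty is cheaper and needs no beamtime.

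For robustness, randomize the run order, record a mercury sulfide energy reference, and fit every fish with the same range and standards, typically methylmercury cysteine, an inorganic mercury thiolate and mercury selenide. Prepare about five livers in duplicate and rerun one pooled homogenate each shift, so you can separate measurement scatter from differences between fish.

If you only have the microprobe, defocus it or sum spectra over a fixed grid on the homogenate. Either way, pilot the method on three livers you've already measured, including a low-mercury one, to set the counting time. Don't be surprised if bulk shows less selenide than your spot averages, and avoid pooling results from the two methods across seasons.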